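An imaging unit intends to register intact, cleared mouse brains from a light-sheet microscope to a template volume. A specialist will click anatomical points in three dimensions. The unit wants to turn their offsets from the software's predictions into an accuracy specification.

For any instrument, offset = (prediction − truth) − (click − truth). As the first term shrinks, clicking dominates this combined target registration error. Clicking again cannot expose a fixed bias.

The second term can be several times the first in simulated hindbrain sections, but the light-sheet ratio needs measuring. Supply the truth by warping the template with recorded transforms. Register that copy and have the specialist click 20 dispersed landmarks blind. Report the mean lengths of both terms and the offset, flagging simulated software error as probably optimistic.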